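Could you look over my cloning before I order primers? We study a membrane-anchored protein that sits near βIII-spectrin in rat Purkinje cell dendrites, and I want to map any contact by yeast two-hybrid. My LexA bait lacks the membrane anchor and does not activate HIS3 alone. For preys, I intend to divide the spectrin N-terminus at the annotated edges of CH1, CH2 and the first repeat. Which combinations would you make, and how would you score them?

Order one more forward primer, positioned inside CH2 immediately after its first helix. Find the spot by aligning βIII with mouse βII, where the corresponding start is residue 185. In β-spectrins this helix can hold a strong interaction near background, and dropping CH1 does not relieve that. Every CH2-containing prey in your scheme would inherit it.

Run your main prey from the new start through the linker and first repeat. Pair it with one that has the same end but restores the helix, in case your protein needs a complete CH2 and so that you can attribute any difference. Use a third clone for a shorter piece bridging CH2 and the repeat, unless you have reason to suspect CH1 binding, in which case take the entire region.

Spot them side by side on 0, 1, 2, 5, 10, 25, 50, 100 and 200 mM 3-aminotriazole, because weak and strong pairs can look alike without it. Tolerance gives you a ranking only. Blot any poor performers for expression. An opened fold can be sticky, so include similarly shortened paralogues and bait point mutants. Relevance in dendrites will need its own experiment.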